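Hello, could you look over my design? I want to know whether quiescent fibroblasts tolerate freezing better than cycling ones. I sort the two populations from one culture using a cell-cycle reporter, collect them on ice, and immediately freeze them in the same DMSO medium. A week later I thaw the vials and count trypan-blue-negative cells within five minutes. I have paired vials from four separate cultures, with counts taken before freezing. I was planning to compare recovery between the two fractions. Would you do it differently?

Compare the two sorted fractions just as you planned. Starting labels mislead when cycling cells spend hours or days under stress, become quiescent and survive better, which hides the difference. Yours go from ice to freezer and are counted straight after thawing, so they have no opportunity to switch.

For each vial, divide viable cells recovered by viable cells frozen. Take the quiescent-minus-cycling difference within each culture, and report the mean with a confidence interval across the four pairs. Describe the outcome as immediate recovery, since dye exclusion does not establish later growth.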